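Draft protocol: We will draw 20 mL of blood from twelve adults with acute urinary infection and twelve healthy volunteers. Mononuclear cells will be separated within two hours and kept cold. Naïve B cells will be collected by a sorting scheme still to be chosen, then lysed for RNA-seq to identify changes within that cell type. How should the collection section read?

Comments: The claim concerns one cell type, but collection can only deliver cells that stain alike. When the blend behind a staining pattern depends on health, its average changes without any change in the target. Surplus memory cells in patients would make memory genes look induced.

The IgD+ CD27− gate can be about 30% non-naïve (memory cells included) under computational gating of sequencing-based protein data (CITE-seq), with the proportion depending on disease. Fluorescence sorts from healthy adults seem about 95% unmutated, on slender evidence. This conflict is unresolved and laboratories' experience varies, so build in a check.

1. Sort with CD19, IgD, IgM, CD27 and CD38.
2. Sequence or reconstruct each donor's receptors. Same-marker reanalysis cannot verify identity.
3. Record isotype and mutations per sequence, expecting essentially unmutated IgM/IgD.
4. Only if contamination is demonstrated, consider polygons around CD20-low/mid, CD24-low/mid, CD21-mid cells. Pilot the yield in both groups, because these gates lose many cells and have only been tested computationally.
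5. Compare contamination between groups even after tightening, which does not remove its association with disease. If it differs, run sensitivity analyses or confirm findings in single cells.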